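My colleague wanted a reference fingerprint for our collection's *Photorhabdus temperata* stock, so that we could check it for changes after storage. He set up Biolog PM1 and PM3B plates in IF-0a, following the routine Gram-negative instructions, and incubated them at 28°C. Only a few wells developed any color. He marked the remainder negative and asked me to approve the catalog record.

I asked him to repeat the work, because those negatives could be false. IF-0a is reported to suppress *Photorhabdus* growth and respiration, so richer supplements alone may not help. He should substitute ammonium-free M9 salts with dye, adding 0.05% Casamino Acids for PM1 and 20 mM mannose for PM3B. The amino acids matter because tested strains could not use inorganic nitrogen. The evidence is slim and concerns other *Photorhabdus* species, so he should first compare both fluids with identical inoculum, dye and both supplements. Fainter color in IF-0a would implicate the fluid.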